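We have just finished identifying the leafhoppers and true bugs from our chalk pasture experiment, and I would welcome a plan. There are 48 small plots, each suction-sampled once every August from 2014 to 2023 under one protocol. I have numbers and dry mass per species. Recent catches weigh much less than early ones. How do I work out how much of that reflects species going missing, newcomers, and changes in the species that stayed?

Even two samples taken on the same afternoon would show missing species and newcomers. The essential job is to recreate that comparison within each August sample and anchor your time trend to it. Please don't get it by permuting individuals across years at fixed totals. Your lighter catches would be built into the expectation, and real decline would be written off as noise.

First, divide every sample. With N bugs, generate k from a Poisson distribution of mean N/2, rejecting values that leave either side empty. Pick k bugs at random without replacement as A. The others form B.

Second, partition A to B and B to A. The loss term is the negative mass of species seen only in the first member, the gain term is the mass of those seen only in the second, and whatever change is left goes to the stayers. Enter these at a gap of zero years.

Third, partition between years with those identical halves, pairing A with A and B with B. This matters because halves overlook more species than full catches do. State results per half-sample.

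Fourth, let 2014 through 2018 each serve as a start. Drop the nine-year gap, which has only one year pair.

Fifth, fit each term against gap, zeros included, with plot, start year and end year as random effects. Use a signed square root for heavy-tailed residuals. Do this on 1,000 random selections in which each plot-year appears at most once, and quote the median and central 95% of estimates. Look for movement away from the zero-year values.

Finally, test robustness by omitting the zeros, shifting the starting window, and excluding species found in under 10% or 30% of plots. Graph the zero-year values and coverage, roughly 1 − singletons/N, by year, since noise shifts as catches thin.

Small suction-sampled plots suit this approach, but the evidence is slim, so compare it with true replicates if you can. It won't account for weather altering catchability, and a missing species may just be too scarce to catch.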